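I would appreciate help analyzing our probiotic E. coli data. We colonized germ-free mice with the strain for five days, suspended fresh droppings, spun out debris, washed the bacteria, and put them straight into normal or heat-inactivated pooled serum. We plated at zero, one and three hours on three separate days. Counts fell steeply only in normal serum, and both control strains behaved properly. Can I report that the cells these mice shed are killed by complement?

Your bacteria went from feces into serum without being cultured. Serum results can mislead when cells grown only in rich broth stand in for gut cells, because a strain killed after LB growth may multiply after growth in minimal medium. Your cells grew in the gut itself, so that concern does not apply, and you need no extra medium comparison to support this claim.

Go ahead with the ordinary analysis.

1. For each tube, calculate F = CFU(t)/CFU(0) at one and three hours. Values below one indicate killing.
2. Estimate complement's contribution as log₁₀(F in inactivated serum/F in normal serum), pairing tubes from the same preparation.
3. Show each day's result with the controls, and report plates without colonies as below the detection limit.

If the decline holds across days, you can report that the shed cells are serum sensitive and that the heat-inactivated control points to complement. State that the mice had no competing microbiota, and keep the conclusion to this model, since the assay does not establish safety in people.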